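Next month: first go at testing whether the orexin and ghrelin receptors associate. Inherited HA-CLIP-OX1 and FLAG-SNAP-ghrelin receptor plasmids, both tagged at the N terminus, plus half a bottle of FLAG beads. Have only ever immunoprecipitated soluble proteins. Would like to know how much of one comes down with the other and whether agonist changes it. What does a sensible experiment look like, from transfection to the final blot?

I'd pull down FLAG, but check anti-HA first: it can miss the mature form of some HA-CLIP receptors. Compare it with anti-SNAP/CLIP on OX1-only lysates, where the mature band disappears with 6 µM tunicamycin throughout expression. If patterns differ, substitute a validated OX1 antibody, since anti-SNAP/CLIP also detects your similarly sized bait.

1. Transfect HEK293 cells with 2 µg of each plasmid per 10 cm dish. Include each alone, an unrelated receptor pairing, and singly transfected cells mixed before lysis to reveal artifactual association.
2. At 48 hours, add vehicle, 100 nM orexin-A or 100 nM ghrelin for 15 minutes.
3. Solubilize cold for an hour in buffered saline with 1% dodecyl maltoside and protease inhibitors. Clear at 20,000 g for 30 minutes, saving 5% as input.
4. Bind to 20 µL beads for two hours, then wash four times in 0.1% detergent.
5. Elute with FLAG peptide, denature at 37°C (boiling aggregates receptors) and blot with rabbit anti-HA (or the OX1 antibody) and anti-FLAG.
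6. Quantify OX1 recovery (mature plus immature) against input dilutions, normalized to FLAG recovery, across three experiments.

For agonist effects, SNAP/CLIP time-resolved FRET is better because it isolates surface receptors.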